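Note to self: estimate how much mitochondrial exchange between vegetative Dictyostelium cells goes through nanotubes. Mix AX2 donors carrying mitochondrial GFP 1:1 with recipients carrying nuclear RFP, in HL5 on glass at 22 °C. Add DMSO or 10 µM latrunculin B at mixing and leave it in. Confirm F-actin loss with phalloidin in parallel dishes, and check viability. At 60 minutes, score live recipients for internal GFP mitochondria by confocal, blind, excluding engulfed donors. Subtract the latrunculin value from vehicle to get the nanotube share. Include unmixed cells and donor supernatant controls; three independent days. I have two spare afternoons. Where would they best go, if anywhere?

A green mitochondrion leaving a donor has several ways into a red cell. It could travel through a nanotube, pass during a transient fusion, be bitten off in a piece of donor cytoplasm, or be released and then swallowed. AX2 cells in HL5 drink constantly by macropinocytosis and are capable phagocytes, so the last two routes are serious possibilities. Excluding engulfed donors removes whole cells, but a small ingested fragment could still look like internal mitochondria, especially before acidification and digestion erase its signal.

Whatever else contributes, my subtraction requires the tube route to be closed in latrunculin. How would I know that it was? I am checking actin and viability, and inferring the absence of tubes from their behaviour in mammalian cells. That inference might hold in an amoeba or might not, and I cannot decide it at my desk.

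Here I have to lean on empirical knowledge, of which there is little. Latrunculin B at 10 µM can actually induce Dictyostelium tubes, some containing mitochondria, and they can form in latrunculin A too. Cytochalasin D at 50 µM can abolish them. My background arm could be carrying the very transfer I want to measure.

I would use both afternoons to count tubes in live, membrane-stained z-stacks within an hour of treatment, aiming for 1,000 cells each in vehicle, 10 µM latrunculin B, 50 µM cytochalasin D and the combination, all at matched DMSO. I would subtract only a treatment shown to remove tubes, expecting that to be cytochalasin. Because it can also impair ingestion, I would label the difference cytochalasin-sensitive transfer.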